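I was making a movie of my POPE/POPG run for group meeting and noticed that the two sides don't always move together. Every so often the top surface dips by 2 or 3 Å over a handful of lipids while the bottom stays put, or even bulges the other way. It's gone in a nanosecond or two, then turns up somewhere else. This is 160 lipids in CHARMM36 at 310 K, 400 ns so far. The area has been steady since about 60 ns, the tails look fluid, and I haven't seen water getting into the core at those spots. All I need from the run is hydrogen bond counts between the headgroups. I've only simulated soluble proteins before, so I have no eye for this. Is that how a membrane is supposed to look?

Yes, that is how a fluid membrane should look. The leaflets bend together over long distances, but over a handful of lipids they move fairly independently. Lipids bob up and down and their tails shorten and extend, so local dips of 2 or 3 Å lasting a nanosecond or two are ordinary thermal motion. With a steady area, fluid tails and a dry core, there is nothing to fix.

You can go ahead with the hydrogen bonds:

- Discard the first 60 to 100 ns, checking that the counts have also levelled off, since ion binding to POPG can settle more slowly than the area. Keep the frames with dips.
- State your criterion. A common choice is a donor to acceptor distance within 3.5 Å and a donor, hydrogen, acceptor angle above 150°, though programs define the angle differently.
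- Count PE with PE, PE with PG and PG with PG separately, per donor lipid. The donors are the PE ammonium and PG hydroxyl groups.
- Separate intramolecular from intermolecular bonds, and use periodic distances so that neighbours across the box edge are included.
- Estimate errors from blocks of about 50 ns, and compare the two leaflets as a convergence check.

For the movie, smoothing over a few frames will calm the flicker, but count bonds on the unsmoothed coordinates.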